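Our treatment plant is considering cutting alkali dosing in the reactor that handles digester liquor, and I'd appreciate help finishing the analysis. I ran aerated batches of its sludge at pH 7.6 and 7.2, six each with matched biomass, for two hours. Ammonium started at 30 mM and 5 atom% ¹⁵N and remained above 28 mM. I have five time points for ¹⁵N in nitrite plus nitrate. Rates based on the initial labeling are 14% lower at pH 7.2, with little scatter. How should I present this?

Your calculation suits these batches. The thing that could undermine a modest difference like this is unlabeled ammonium, released from organic matter, diluting the tracer more in one treatment. That matters when release during the incubation is appreciable relative to the pool, as in lake water holding a few micromolar ammonium for a day.

You had 30 mM for two hours. To lower average enrichment by 14%, one treatment would have to release roughly 10 mM extra ammonium, far beyond what aerated nitrifying sludge supplies in that time. No further tracer incubations are needed.

1. Fit excess ¹⁵N in nitrite plus nitrate against time for each batch.
2. Divide each slope by ammonium's initial excess ¹⁵N fraction, about 0.046 after subtracting natural abundance.
3. Normalize to biomass and compare the two groups, treating each batch as one replicate.
4. Give both mean rates and the percentage decrease with its confidence interval.

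If that interval excludes zero, tell the operators that lowering pH to 7.2 slowed ammonia oxidation by about 14% under these short-term test conditions.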